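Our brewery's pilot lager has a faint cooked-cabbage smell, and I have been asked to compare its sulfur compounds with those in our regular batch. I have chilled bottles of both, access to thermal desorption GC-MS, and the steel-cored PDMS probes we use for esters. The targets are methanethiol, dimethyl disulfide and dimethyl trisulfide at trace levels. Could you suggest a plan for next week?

Your peaks come from whatever survives sampling, and methanethiol readily oxidizes toward polysulfides. Steel-cored probes, even carbon-coated versions, can lose it and may overstate those products. Suspend a thin-film SPME device beside one glass-jacketed PDMS stir bar over unstirred beer in a sealed vial for about 150 minutes at 40 °C, then desorb both in one tube. Success varies between labs, and beer may demand greater sensitivity. First spike methanethiol by itself, near 10 µg/kg and at your expected level, confirming detection without polysulfide growth.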